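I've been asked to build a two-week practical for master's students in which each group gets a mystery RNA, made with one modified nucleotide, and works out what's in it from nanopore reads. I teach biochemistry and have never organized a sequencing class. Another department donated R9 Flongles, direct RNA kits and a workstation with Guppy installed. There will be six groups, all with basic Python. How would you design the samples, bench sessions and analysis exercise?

I'd give every group the same RNA sequence with a different nucleotide fully substituted, and have them identify it by comparing basecalling errors with an unmodified control.

1. Check the donation first. R9 needs the older RNA002 chemistry, so RNA004 kits won't do. Flongles age quickly, so check pore counts, and confirm you have a MinION, Flongle adapter and compatible MinKNOW version. You'll also need ligase, reverse transcriptase, RNA cleanup beads and a Qubit.
2. Make the samples yourself from a roughly 1 kb T7 template with an encoded poly(A) tail. Use pseudouridine, N1-methylpseudouridine, 5-methylcytidine and m6A, with two repeated. For m6A, add the tail enzymatically with ordinary ATP. Prepare about 5 micrograms per group, plus the control, and check integrity on a gel.
3. Pilot everything a month or two ahead. Direct RNA yields on Flongles are variable, but a few hundred aligned reads suffice. Keep these data as references and as backups for failed runs.
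4. In week one, spend a day on theory and RNase-free technique, one on RNA quality checks and bead practice, and one on library preparation and loading, allowing four to five hours. Start with about 500 ng of RNA and run overnight. Use day four for Guppy's high-accuracy RNA model and day five for repeats. Rehearse loading on dead flow cells, since bubbles destroy pores.
5. In week two, supply a skeleton notebook. Students align with minimap2 and count mismatches and deletions with pysam. Totals by base can mislead, because U is the most error-prone base and can rise most even when C is modified, probably as errors spill onto neighbors. So have them subtract the control's mismatch rate at each position, rank the positions, and find which base is enriched in the top 5% relative to the bottom 5% and the whole sequence. Check in your pilot that this recovers each parent base at full substitution. As a cross-check, they compare five-base windows containing or lacking each base. They then match their profile to your references and present on Friday.

Provide a candidate list and grade the reasoning, because the two pseudouridines may be hard to separate. If few Flongles survive, give each group a different sequence with its own control data, pool the RNAs in one run, and separate the reads by alignment.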